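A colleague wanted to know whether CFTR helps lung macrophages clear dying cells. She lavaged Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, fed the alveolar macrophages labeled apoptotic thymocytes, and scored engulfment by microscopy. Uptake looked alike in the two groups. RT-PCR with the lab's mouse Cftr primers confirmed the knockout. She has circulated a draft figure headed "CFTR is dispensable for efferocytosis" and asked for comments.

Withdraw that heading and repeat the assay with donors that have no rescue transgene. Macrophages in this strain express the supposedly intestinal human CFTR, and that has been reported for alveolar cells too. Her mouse primers would miss it, so she probably compared two sets of CFTR-expressing cells. Additional animals or transgene-matched controls would leave that unchanged.

Suitable donors are Cftr-null mice without gut correction, paired with wild-type littermates. If bowel obstruction makes them impractical, she can use LysM-Cre deletion with Cre-matched controls and measure how complete the deletion is.

Before scoring uptake again, she should assay DNase-treated macrophage RNA for both the disrupted mouse region and human CFTR. The controls are wild-type macrophages, CFTR-positive human epithelium, and reactions omitting reverse transcriptase. Any product from cross-species primers needs sequencing, and protein should be checked with an antibody that binds both species' CFTR.

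Meanwhile, the legend should say that the cells lack mouse Cftr but probably express human CFTR. Whether the transgene actually supports engulfment is unknown, so the figure leaves her question open.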